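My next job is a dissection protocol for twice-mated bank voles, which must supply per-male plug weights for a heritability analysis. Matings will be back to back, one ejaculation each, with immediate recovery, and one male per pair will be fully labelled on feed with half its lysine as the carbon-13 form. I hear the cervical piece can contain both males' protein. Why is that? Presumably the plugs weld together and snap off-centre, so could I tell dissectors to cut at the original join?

The effect is real: when a mixed plug splits, both males appear in the cervical piece and only the second in the rear. Mixing arises because first-male material is still there during the second ejaculation. Welding and snapping is the likeliest account of the rest, but I was too quick to assume it. Second-male protein could simply be coating or penetrating the first plug, adding little weight. I can't base a cut on a join I'm only inferring.

Dissectors should weigh everything and sample both ends of each piece, including intact plugs, which can also be mixed. We'll digest with trypsin and measure heavy (H) and light (L) signals of an abundant single-lysine plug peptide by mass spectrometry, checking others for agreement. H / [0.5(H + L)] gives the labelled male's fraction of that sample's protein, which I can't convert to milligrams of plug.

I expect about a quarter to be mixed and the remainder entirely second-male, leaving no first-male weights. The protocol will count mixed plugs, enter both males' weights as missing for them, and take the heritability data from single matings after at least seven days' rest.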